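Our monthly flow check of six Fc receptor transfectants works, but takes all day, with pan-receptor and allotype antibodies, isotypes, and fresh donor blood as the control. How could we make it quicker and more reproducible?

The biggest gain is replacing fresh blood with banked controls, which removes the draw, the preparation and the donor variation. I'd then move everything to one standard plate.

1. Freeze single-use aliquots of each validated transfectant and the parental line as references. If you want a primary control, bank PBMCs from genotyped donors covering your allotypes. PBMCs lack neutrophils, so use a reference transfectant for CD16b if that's in your set.
2. Drop routine isotypes. Parental cells stained with the same antibodies show background, and the opposite allotype is your best specificity control.
3. Use directly conjugated, titrated antibodies with a viability dye. Combine pan and allotype antibodies only after showing that they don't compete, and otherwise keep them in adjacent wells.
4. Stain 100,000 to 200,000 cells in 50 µL per well of a V-bottom plate for 20 to 30 minutes at 4°C. Use master mixes and a multichannel, wash twice, and collect 10,000 live singlets, ideally with a plate loader.
5. Save the acquisition and gating templates, and use beads to hit the same fluorescence targets every month.
6. Chart percent positive, median fluorescence relative to the reference, and the allotype-to-pan ratio. Reasonable starting limits are over 90% positive and within about 30% of reference brightness, refined as runs accumulate.

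That should take two to three hours. Run the old and new versions side by side once or twice before switching, and overlap new antibody lots in the same way. Harvest at a consistent density with the same detachment method, and leave out Fc block, which can interfere with the very receptors you're measuring.

If the lines prove stable, you could run just the pan antibody monthly and confirm allotype at each thaw or new bank, although a V/F swap would go unnoticed between those checks. If you use MEM154 for CD16A, it can stain V transfectants weakly even when donor cells type well, probably because of lower receptor density, so confirm by sequencing unless verified V and F references with similar pan staining separate reproducibly. For lines used only occasionally, it's easier still to qualify a large bank once and thaw fresh vials as needed.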